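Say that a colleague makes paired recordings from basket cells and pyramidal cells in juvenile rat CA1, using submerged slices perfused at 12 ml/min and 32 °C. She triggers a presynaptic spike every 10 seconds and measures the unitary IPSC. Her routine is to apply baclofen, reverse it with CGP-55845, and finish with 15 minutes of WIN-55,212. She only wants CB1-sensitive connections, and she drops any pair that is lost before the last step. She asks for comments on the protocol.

Move WIN to the start and shorten it to a single 2-minute pulse at 1 µM. In this tissue, at her flow and temperature, that reduces sensitive IPSCs by about 40%, and they return after roughly 5 minutes of ordinary washing. Her present order treats WIN as irreversible, so she spends whole recordings on unwanted connections and loses good baclofen data whenever a pair dies unclassified.

She should record 5 minutes of baseline, give the pulse, and switch back without waiting for a plateau. Unitary responses fluctuate, so she should average the sweeps in the dip, failures included, against equally long stretches of baseline. She should then wash, with no CB1 antagonist, until the amplitude is stably restored, and reject pairs that never get there.

Next comes 10 µM baclofen for 5 minutes, measured over minutes 3–5, followed by 5 µM CGP-55845 for 5 minutes to separate inhibition from rundown. Baclofen still inhibits these connections strongly after washout. A small bias from leftover WIN remains possible, so if the exact percentage matters, she should keep some baclofen-first pairs as controls and run the rest in the new order.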